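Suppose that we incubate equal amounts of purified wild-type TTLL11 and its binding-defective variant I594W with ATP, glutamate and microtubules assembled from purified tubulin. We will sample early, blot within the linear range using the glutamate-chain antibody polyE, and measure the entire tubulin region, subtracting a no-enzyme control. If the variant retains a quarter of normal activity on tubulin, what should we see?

Saturation is the familiar worry, but the loads are within the linear range.

Measuring a whole region does mean trusting position to establish identity, and unlike molecules can migrate alike. A sugar-laden fragment of a yeast-secreted protein, for instance, can run slowly enough to pass for the intact chain. Such confusion requires a second detectable species. HEK293T lysates supply one, an unidentified substrate between α- and β-tubulin that binding mutants still glutamylate. There, β must be located with its own antibody and the middle band excluded.

These reactions contain purified components, so that cellular substrate is absent. Expect roughly a quarter of the wild-type signal, to the extent that polyE staining tracks glutamate addition. Measure the whole tubulin region as planned, subtract the no-enzyme value, and divide the variant's result by that of wild type.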